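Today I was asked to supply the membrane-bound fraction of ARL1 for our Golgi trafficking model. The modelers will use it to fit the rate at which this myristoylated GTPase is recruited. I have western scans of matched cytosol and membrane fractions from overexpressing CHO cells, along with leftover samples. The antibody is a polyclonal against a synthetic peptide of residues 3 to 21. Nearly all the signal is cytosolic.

That immunogen sits right beside the myristoylated glycine. Although it excludes Gly2, the serum could miss lipidated ARL1 even after SDS treatment. I might be seeing only a soluble, unmodified minority, which would make the fitted recruitment far too slow.

I will reblot with an antibody against a distant epitope and calculate membrane/(membrane + cytosol) from that. Evidence for such blindness is slim, so I will also compare both antibodies on dilutions of mass-verified myristoylated and unmodified ARL1. The old scans are usable only if the serum detects both equally.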